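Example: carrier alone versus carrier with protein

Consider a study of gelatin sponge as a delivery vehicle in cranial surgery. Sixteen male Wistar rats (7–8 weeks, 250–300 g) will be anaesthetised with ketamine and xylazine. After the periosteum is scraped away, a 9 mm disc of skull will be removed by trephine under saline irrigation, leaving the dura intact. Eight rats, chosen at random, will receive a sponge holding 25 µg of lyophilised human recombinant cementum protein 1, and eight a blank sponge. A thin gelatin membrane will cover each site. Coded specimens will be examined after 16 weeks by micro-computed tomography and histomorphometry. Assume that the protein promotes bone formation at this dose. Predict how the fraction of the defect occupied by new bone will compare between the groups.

The obvious prediction is that the protein group will have a larger fraction of the defect filled with new bone. The rats are randomised, and both groups receive the same surgery, sponge and membrane, so the protein is the only systematic difference.

Young rats repair bone well, however, and 16 weeks is a long time. If the defects closed unaided, both groups would approach complete filling, hiding any benefit, and natural repair might be credited to the treatment. For this to happen, the hole would have to be small enough for bone growing from its edges to bridge it. The conventional critical size in the rat skull, at which spontaneous closure is not expected, is about 8 mm, and this defect is 9 mm. Scraping away the periosteum also removes one source of bone-forming cells. The intact dura and the animals' youth will support some repair, but this should fall well short of closure. Both groups share that background healing, and the blank sponges measure it directly.

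Controls should therefore show mainly fibrous tissue, with a rim of new bone and perhaps a few islands over the dura. Treated defects should show more bone extending towards the centre, although the size of the gain cannot be predicted from the information given. The original prediction holds: the new bone fraction will be higher with cementum protein 1, by both micro-computed tomography and histomorphometry.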